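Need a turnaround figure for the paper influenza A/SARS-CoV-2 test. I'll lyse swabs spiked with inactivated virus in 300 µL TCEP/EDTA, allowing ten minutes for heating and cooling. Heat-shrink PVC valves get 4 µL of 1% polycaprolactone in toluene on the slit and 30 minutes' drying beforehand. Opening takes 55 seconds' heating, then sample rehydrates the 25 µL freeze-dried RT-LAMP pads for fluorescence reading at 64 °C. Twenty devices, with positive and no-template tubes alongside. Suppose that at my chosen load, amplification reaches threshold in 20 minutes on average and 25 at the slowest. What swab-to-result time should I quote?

Fluorescence reports accumulated amplification product, so an inhibitor could delay it and nonspecific amplification could imitate it.

Polycaprolactone softens near 60 °C and could be displaced when the valve opens. However, each valve carries only about 40 µg of a water-insoluble, largely inert polyester, and 4 µL of toluene should mostly evaporate during drying. Meaningful inhibition would require substantial transfer or coating of the pad, which is unlikely. Any such delay is also already included in the supposed device threshold times.

Without virus, LAMP can eventually amplify primer artefacts, and tubes do not fully reproduce a pad's background. This would matter only if blanks crossed threshold within about 25 minutes, whereas well-behaved primers usually give such signals later. Virus-free swabs run on devices would confirm the separation.

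The sum is therefore ten minutes for lysis and cooling, about one for opening and 20 for amplification. Valve drying belongs to manufacture and is excluded. Quote about 31 minutes on average and 36 at the slowest for the tested load, or "under 40 minutes" allowing for transfers and pad warming. Negative calls and weaker samples require the full validated run time.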